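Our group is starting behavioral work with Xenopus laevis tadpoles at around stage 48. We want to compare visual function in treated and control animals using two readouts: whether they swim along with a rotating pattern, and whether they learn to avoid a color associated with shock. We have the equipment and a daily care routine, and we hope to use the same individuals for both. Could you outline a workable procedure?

The usual choice is to keep the animals well fed from start to finish, but this undermines the pattern test. A satiated tadpole often barely swims, so its direction cannot be read. The measured response equals the fraction you can score multiplied by the fraction of those that follow. With half the animals idle, even excellent vision can resemble blindness, and discarding the idle ones costs half your sample.

Give each assay its own feeding state.

1. Begin a fast for all groups 24 hours ahead of the pattern test. Rehouse them in clean medium to remove suspended food, and tell whoever does daily care to miss every meal until testing is over. This is the step to protect.
2. Set three to five animals in a food-free 15 cm dish. Run triangles underneath, close to the edge, at roughly swimming speed, about 18 degrees per second.
3. Wait 15 minutes and classify each as clockwise, counterclockwise or other. The last category covers resting, colliding and cutting across the middle.
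4. Switch direction and classify again after 15 more minutes. Take the mean of the two following fractions.
5. Return food at once. A day or two of ordinary meals before training is reasonable, although that interval is untested.
6. Feed again directly before avoidance training, and have food in each arena throughout, since hungry animals fail to learn.

Include sighted controls and, if possible, blind ones. Expect a clear majority of sighted animals to follow, and somewhat under half of blind ones to match by chance. If the sighted score is weak, check for stillness and residual food before adjusting the display.

These feeding practices come from hands-on experience, and the ideal fast is unknown. Animals kept above 16°C may become hungry earlier, so confirm in a small pilot that yours swim and remain well.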